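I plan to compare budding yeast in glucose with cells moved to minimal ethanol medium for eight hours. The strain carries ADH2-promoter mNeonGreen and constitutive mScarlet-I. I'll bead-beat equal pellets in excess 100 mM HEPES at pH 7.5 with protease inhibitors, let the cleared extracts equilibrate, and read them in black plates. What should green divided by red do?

Best answer: With such a broad metabolic change, ask whether the signal could move independently of the promoter. In fly wings, for instance, excess growth signalling lowers two markers of the regulator Yorkie without detectably lowering its activity, possibly through a cell-death response.

The candidate here is acidity. Removing glucose acidifies some yeast cells, which is probably why mNeonGreen dims while mScarlet-I stays bright, and why live-cell cytometry calls for red divided by forward scatter. But quenching needs the protein to be in acid when you read it. Yours will all sit in the same buffer at pH 7.5, whichever cell it came from.

Expect the ratio to rise, since ADH2 is released from glucose repression. Subtract the background of an untagged extract, divide green by red as planned, and report the change as a population average.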